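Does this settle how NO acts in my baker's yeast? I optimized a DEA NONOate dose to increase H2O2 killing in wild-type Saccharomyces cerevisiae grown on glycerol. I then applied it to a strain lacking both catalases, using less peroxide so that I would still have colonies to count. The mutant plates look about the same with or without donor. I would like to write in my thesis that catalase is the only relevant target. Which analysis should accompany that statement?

Test lower donor doses before making that claim. An unchanged count can mean that sensitization and protection have cancelled.

In E. coli, NO sensitizes through respiration at low doses and through catalase at higher ones, while excess NO also protects. A catalase mutant can thus be sensitized by 0.06 mM donor with 0.5 mM H2O2, yet barely respond to 0.6 mM donor. That picture comes from one bacterial background and medium, and yeast will behave similarly only if NO has an opposing effect there too.

To check, find the smallest donor dose that halts your mutant's oxygen uptake and test from there to about fivefold higher. Without an electrode, start near a tenth of your present dose and bracket it. Include zero and your original dose, and cross the series with zero peroxide and several concentrations around growth arrest.

Convert counts to surviving fractions, S, and plot log10[S(both) / (S(donor) × S(H2O2))] against donor dose. A reproducible dip below zero points to another target. If no combination shows one, write that no additional target was detectable.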